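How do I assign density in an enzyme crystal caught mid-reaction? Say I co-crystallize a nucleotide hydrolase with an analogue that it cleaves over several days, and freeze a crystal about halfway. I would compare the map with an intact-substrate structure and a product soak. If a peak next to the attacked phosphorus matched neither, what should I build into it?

Best answer: Let a sibling co-crystal react to completion, and try its product pose before building anything new.

A soak shows how added product binds, which need not match the product in your reacting crystal. The known case is Mason-Pfizer monkey virus dUTPase with α,β-imido-dUTP. There, soaked dUMP leaves a peak adjoining the α-phosphorus unexplained, but dUMP from fully aged co-crystals puts an oxygen right in it. This is not established for other pairs, so treat it as your first thing to try.

Keep the growth conditions identical and wait until the leaving group disappears from the crystal's omit map. That dUTPase needs more than 4 days, and yours will have its own timing. Superpose the finished structure and check whether an oxygen covers your peak. Then refine substrate at occupancy q, estimated from the leaving group, alongside product at 1 − q.

The peak alone cannot separate this model from five-coordinate phosphorus. If it is covered and your leaving group is weaker than the attacked phosphate, build the mixture.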